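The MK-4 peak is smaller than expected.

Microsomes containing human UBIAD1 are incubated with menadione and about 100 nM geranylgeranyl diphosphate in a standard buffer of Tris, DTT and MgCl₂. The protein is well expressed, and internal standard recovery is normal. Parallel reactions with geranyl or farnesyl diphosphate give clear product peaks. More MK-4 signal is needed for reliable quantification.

Remake the buffer without MgCl₂. Although related enzymes generally need it, added magnesium inhibits MK-4 synthesis in these microsomes. It stimulates the two shorter-donor reactions up to 30 mM, so their healthy peaks do not validate the buffer.

Assay each donor at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and keep the supplement only where product increases. Expect zero to be best for MK-4.

This pattern has not held in every laboratory. Reestablish both the magnesium and pH optima for other preparations, especially purified or chelator-washed enzyme.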